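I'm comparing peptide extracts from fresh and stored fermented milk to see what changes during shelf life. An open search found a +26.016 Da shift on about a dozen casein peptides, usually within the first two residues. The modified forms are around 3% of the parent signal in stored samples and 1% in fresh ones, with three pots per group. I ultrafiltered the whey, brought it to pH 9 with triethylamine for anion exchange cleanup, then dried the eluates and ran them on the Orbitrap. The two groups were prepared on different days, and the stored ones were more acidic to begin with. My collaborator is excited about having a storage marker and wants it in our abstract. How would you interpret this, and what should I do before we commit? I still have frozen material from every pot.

I'd keep it out of the abstract for now. A shift of +26.016 Da near the N-terminus fits an acetaldehyde adduct, and my first suspect is the preparation. The possible sources are:

- Triethylamine, even newly opened or distilled, can carry acetaldehyde, which condenses with peptide N-termini at high pH. Your more acidic stored samples probably needed more base, which could explain 3% versus 1%, though how much adduct a pH adjustment gives is uncertain.
- Fermentation also produces acetaldehyde, which passes through the ultrafilter and could react at pH 9. That might track storage even though the adduct formed on your bench.
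- The adduct could have formed in the pot, although acidity makes that less favourable.

Preparation day is also confounded with storage, so the current data can't separate these.

Split material from all six pots and process it in one randomised batch, using three routes:

- Repeat the original method, recording the triethylamine volume.
- Reach pH 9 with dilute sodium hydroxide, keeping triethylamine out of every step and desalting before MS.
- Stay acidic throughout, with C18 cleanup in 0.1% formic acid.

Spike each aliquot with a synthetic peptide, ideally a heavy version of an affected one, and take it through each route in water too. Compare modified to parent peak areas, treating pots as the replicates.

Adducts confined to the triethylamine route implicate the reagent. In that case, switch base, or trap the aldehyde by mixing 7 to 9 mol% n-propylamine into the triethylamine 20 minutes before use at room temperature, and check that the spike stays unmodified. Adducts in both alkaline routes, with clean water controls, point to the milk's acetaldehyde reacting during preparation. Any modified spike shows formation after sampling. A difference that survives acidic cleanup with an unmodified spike is worth pursuing, although these adducts can reverse, so inject promptly and check that an already modified extract survives that route.

If it holds, confirm the site by MS/MS and test a time course in independent batches. If the deadline comes first, report the overall peptide changes once the single-batch rerun confirms them.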